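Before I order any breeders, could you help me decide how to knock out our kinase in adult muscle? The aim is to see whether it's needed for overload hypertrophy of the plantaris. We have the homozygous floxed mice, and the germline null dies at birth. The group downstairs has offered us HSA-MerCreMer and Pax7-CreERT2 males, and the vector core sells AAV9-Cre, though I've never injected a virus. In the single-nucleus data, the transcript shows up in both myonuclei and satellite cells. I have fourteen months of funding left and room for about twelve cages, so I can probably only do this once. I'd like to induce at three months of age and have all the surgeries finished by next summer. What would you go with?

I'd use HSA-MerCreMer. It deletes efficiently in adult myofibers and asks the most direct question, whether the fiber needs your kinase to grow. The catch is that satellite cells remain intact and donate unrecombined nuclei during overload, which could restore some expression and blur a negative result.

Get the males now, because you need two generations. Cross them to floxed females, then cross Cre-positive offspring back to homozygous floxed mice. A quarter of those pups will be knockouts and a quarter Cre-negative floxed controls. Expect your first inductions in about seven months and surgeries in eight, so check that against next summer. Four breeding trios, with genotyping before weaning, should let you accumulate eight to ten mice per genotype in staggered cohorts.

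Give both groups tamoxifen at 2 mg daily for five days, then allow at least two weeks of washout. Perform unilateral synergist ablation with a contralateral sham, and collect at 14 days for plantaris mass, fiber area and myonuclear number. Trust fiber area over mass, which edema inflates. Balance the sexes, and measure the kinase protein in both legs to confirm loss and catch re-expression. While breeding, practice the surgery and use spare Cre-positive heterozygotes to check recombination.

Pax7-CreERT2 is better if your hypothesis is specifically about satellite cell activation or fusion, but it leaves existing myonuclei untouched. A stable protein may also persist in quiescent satellite cells for months after deletion, so if you go that way, blot freshly isolated cells before operating. AAV9-Cre with a muscle-specific promoter is your fallback if breeding slips or summer is too close, since it works in the mice you already have. It needs about four weeks and a dose pilot, as the small, deep plantaris is difficult to transduce evenly.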